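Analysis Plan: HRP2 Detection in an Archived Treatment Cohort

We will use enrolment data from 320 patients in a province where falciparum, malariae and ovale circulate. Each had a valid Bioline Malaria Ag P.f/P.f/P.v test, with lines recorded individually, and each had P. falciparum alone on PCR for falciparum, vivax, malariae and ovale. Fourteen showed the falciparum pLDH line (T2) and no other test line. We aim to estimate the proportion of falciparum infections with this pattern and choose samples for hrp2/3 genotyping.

A lone T2 must be coded as species unresolved when malariae or ovale could be responsible, because it appears to be their usual result. Findings on that vary by laboratory and need a local check against PCR. Here, PCR has already excluded both species in every participant, so the standard reading applies.

We will count all fourteen as falciparum with a negative HRP2 line, report 14/320 with a 95% binomial interval, and genotype them as suspected deletions. A deletion will be declared only on molecular confirmation, since low antigen levels can also leave that line blank.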